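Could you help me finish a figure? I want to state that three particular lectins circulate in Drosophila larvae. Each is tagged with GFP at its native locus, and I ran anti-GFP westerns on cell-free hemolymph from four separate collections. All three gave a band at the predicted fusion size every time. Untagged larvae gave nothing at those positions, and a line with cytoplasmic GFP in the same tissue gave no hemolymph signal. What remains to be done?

A hasty report on blots of this kind goes wrong by counting empty lanes as proteins that don't circulate. Tagging, cleavage and background can hide half or more of real circulating proteins. Anyone interpreting blanks or grading a list therefore needs to compare their detection rate with that of similarly tagged, known circulating proteins.

You, however, saw all three lectins, and your claim concerns only those three. There are no misses to explain, and a sensitivity estimate would not change your conclusion. Go ahead with the ordinary presentation.

1. Show the uncropped blot with size markers, and indicate each predicted mass, including about 27 kDa for GFP.
2. Show the untagged lane at the same exposure, since it rules out antibody background.
3. Include the cytoplasmic GFP lane, which argues against leakage during bleeding.
4. Give the amount loaded, and state that the bands appeared in four independent collections.

Then write that each of the three tagged lectins was detected in larval hemolymph, supporting its circulation. You need no further stocks.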